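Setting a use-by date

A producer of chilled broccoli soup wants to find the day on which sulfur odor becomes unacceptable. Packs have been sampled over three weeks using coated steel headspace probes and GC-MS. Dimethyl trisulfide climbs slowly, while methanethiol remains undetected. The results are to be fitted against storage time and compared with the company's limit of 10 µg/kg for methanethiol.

Peaks record only what survives sampling. Steel-cored probes, even with carbon coatings, can erase the methanethiol signal and may enlarge polysulfide peaks, so these data could justify too late a date.

Remeasure before fitting. Hang a thin-film SPME device and a single glass-jacketed PDMS stir bar over still soup in a sealed vial, extract for about 150 minutes at 40 °C, and desorb both in one tube. Success varies by laboratory, so first verify that a methanethiol-only spike at the company limit is recovered without generating polysulfides.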